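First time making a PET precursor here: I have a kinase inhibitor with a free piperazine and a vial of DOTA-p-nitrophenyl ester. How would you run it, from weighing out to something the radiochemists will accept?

I'd couple it in dry DMF with DIPEA and purify by prep HPLC. No deprotection is needed.

- Let the ester warm before opening. Dissolve 10 µmol of inhibitor in 0.5 mL of fresh anhydrous DMF (DMSO if insoluble), add 10 equivalents of DIPEA, plus extra for a salt, then 1.5 equivalents of ester (about 8 mg, but check the label).
- Stir at room temperature for one to two days. Yellowing from nitrophenol is normal.
- Follow diluted samples by LC-MS for a gain of 386 Da, including the doubly charged ion. If it stalls, add another 0.5 to 1 equivalent of ester.
- Once the amine is gone, look for later peaks 121, 242 or 363 Da above the product. These carry extra nitrophenyl groups and are recoverable. If present, stir at 70 °C for about 3 hours before acidifying to cleave them, then recheck. Test your inhibitor's stability on an aliquot first.
- At room temperature, dilute at least fivefold with water, acidify with TFA and check any precipitate for product. Run C18 with 5 to 50% acetonitrile in water over 25 minutes, with 0.1% TFA, then freeze-dry.

Use plastic spatulas, polypropylene tubes and ultrapure water throughout, because DOTA captures metals that spoil labelling. Iron shows at +53 Da.

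Radiochemists typically want at least 95% HPLC purity, HRMS, NMR if material allows, and known content, since TFA and water inflate the weight. Supply aliquots stored at −20 °C and request a trial labelling. Human use needs their quality specification agreed first.

If coupling stays poor and your inhibitor tolerates TFA, use DOTA tris-tert-butyl ester with HATU, then deprotect.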